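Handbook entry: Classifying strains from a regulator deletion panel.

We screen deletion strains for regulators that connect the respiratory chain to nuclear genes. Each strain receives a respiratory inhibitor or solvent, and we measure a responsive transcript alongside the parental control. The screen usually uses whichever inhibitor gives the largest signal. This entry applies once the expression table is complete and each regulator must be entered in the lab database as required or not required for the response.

Do not enter "not required" on the strength of one compound. The strongest inducer may be strong because it also activates the promoter by another route, which keeps expression high when a real relay is deleted. Steps 2 and 4 decide most cases.

1. Choose a medium that makes cells depend on respiration, and sample several times. Glucose can suppress the respiratory signal while sparing a compound-specific one, and a single sample can miss a brief peak.

2. Retest the parent and deletion with unrelated perturbations, such as antimycin A, rotenone where Complex I is present, and oxygen deprivation. They all impair respiration but are unlikely to share side effects. Distrust a compound whose genetic requirements stand apart.

3. Calculate retention for each stimulus as (deletion treated − deletion untreated)/(parent treated − parent untreated). Use one linear scale so that baseline differences do not distort the ratio. Consistently low retention with selective inhibitors outweighs high retention with one reactive compound.

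4. Apply each inhibitor to a strain lacking its target complex. Use that strain's own untreated level as the baseline, because the defect may already induce the gene. Any further induction cannot come from inhibiting the missing complex.

5. Where a second route is evident, assay the candidate's promoter binding by chromatin immunoprecipitation. Recruitment shows that it is engaged despite its weak deletion phenotype.

6. Delete the regulator of the compound-specific route, once identified, and retest the candidate in that background. This removes the mask, which stacking deletions within the respiratory branch cannot do.

Accept "not required" when retention is high across unrelated inhibitors and target deletion abolishes induction. Otherwise, record the result under the compound's name. The model for this problem is cyanide acting through Zcf2 in *Candida albicans*, and its extent elsewhere is uncertain, so run these controls for each new organism.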